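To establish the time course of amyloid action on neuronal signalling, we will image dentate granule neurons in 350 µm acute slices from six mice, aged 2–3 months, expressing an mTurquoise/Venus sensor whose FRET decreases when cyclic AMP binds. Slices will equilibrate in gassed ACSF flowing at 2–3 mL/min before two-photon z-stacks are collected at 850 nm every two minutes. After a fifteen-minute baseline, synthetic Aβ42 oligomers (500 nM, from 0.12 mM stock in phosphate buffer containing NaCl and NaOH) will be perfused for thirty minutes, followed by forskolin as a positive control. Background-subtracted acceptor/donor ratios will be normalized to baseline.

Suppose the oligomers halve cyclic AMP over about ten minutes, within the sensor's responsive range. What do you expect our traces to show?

Let's work out the sign first. Binding of cyclic AMP lowers FRET, so when cyclic AMP falls, we get more Venus emission relative to mTurquoise and the acceptor/donor ratio rises. Excitation at 850 nm favours the donor, as we want, and a stack every two minutes gives us about five points across the change.

Could drift produce the same rise? Unequal bleaching or changing slice condition can move the ratio, but to mimic this response it would have to be quiet for fifteen minutes, start with the peptide and then level off. Venus bleaching would tend to lower the ratio, and stacks and ratioing absorb most small focus changes, so drift is an unlikely mimic.

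What about the addition itself? Going from 0.12 mM to 500 nM is a 240-fold dilution, leaving roughly submillimolar added salt and phosphate and very little alkali against about 25 mM bicarbonate. Neither that nor the mere presence of 500 nM peptide should appreciably affect the fluorophores. Matched vehicle and scrambled peptide runs should stay essentially flat.

So we expect a baseline near 1.0, a short lag for solution exchange and tissue penetration, then a rise over about ten minutes to a plateau that holds while cyclic AMP stays low. The rise will be modest, as a rough estimate a few percent to ten percent, because halving the concentration changes occupancy in only a fraction of the sensors. Forskolin should then drive the ratio down, normally well below baseline, confirming that the sensor responds in the expected direction.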